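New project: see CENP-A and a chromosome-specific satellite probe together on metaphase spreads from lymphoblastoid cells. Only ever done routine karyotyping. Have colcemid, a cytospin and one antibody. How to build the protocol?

Stain for CENP-A first on unfixed cytospin spreads, crosslink the antibodies in place, then do FISH. Your usual methanol/acetic acid fixation largely destroys CENP-A staining, so save it for afterwards.

Treat growing cells with 0.1 µg/ml colcemid for one to two hours, then swell them in 75 mM KCl for 10 minutes at 37°C. Cytospin about 50,000 cells per slide at roughly 1,000 rpm for five minutes. Optimise density and speed using DAPI alone first, because spreading is the fussiest step.

Immerse slides for 10 minutes in KCM buffer (120 mM KCl, 20 mM NaCl, 10 mM Tris pH 8, 0.5 mM EDTA, 0.1% Triton). Apply your antibody for an hour, starting at 1:200 in KCM with 1% BSA, then a fluorescent secondary for 45 minutes, washing gently in KCM after each. Fix in 4% formaldehyde for 10 minutes, follow with 3:1 methanol/acetic acid for 15 minutes, and air dry.

Buy a directly labelled satellite probe in a contrasting colour, checking specificity because 13/21 and 14/22 share alpha satellite. Codenature at about 75°C for three to five minutes, hybridise overnight at 37°C, wash as the supplier directs and mount with DAPI.

Run antibody only and probe only slides alongside. Expect paired CENP-A dots at every centromere and probe on two homologues. If CENP-A fades during FISH, photograph it beforehand and relocate the spreads.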